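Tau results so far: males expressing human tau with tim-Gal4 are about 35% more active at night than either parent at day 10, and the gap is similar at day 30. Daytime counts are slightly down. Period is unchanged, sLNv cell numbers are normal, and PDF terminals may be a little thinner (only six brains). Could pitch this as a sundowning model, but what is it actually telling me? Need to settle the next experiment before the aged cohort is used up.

So far you have a shift toward night activity that may not be specific to tau. With tim-Gal4, even an unrelated protein can shift day/night activity while leaving period normal, and neither parent controls for making an extra protein. It isn't evidence of degeneration, since the gap doesn't grow and the sLNvs survive. Sundowning is a stretch unless the extra activity is specific to tau, clusters around dusk and worsens with age.

The next experiment is to cross tim-Gal4 to UAS-lacZ and UAS-luciferase, matching tau's background, copy number and, if possible, insertion site. Record 32 males per genotype at day 10, alongside tau and all the parental controls. If the unrelated proteins reproduce the shift, you have no evidence of a tau-specific effect. If tau differs from both, I see three explanations, likeliest first:

- Tau may impair clock neuron output, including PDF signaling. If so, Pdf-Gal4 or the broader Clk856-Gal4 should reproduce the effect.
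- The defect may be developmental, which would fit its being fully present by day 10. Expression restricted to adults should then do little.
- Tau may be acting in glia, where tim-Gal4 is also expressed. Adding repo-Gal80 should then remove the phenotype.

Meanwhile, I'll rescore the existing files for sleep, bout length and counts per waking minute, and plot 30-minute profiles. A prolonged evening peak would fit the sundowning analogy, whereas short bouts all night would mean fragmented sleep.

The aged cohort should go to PDF staining, because six brains can't settle the thinning. I'll fix 12 to 15 brains per genotype at both ZT2 and ZT14, since these terminals normally spread in the morning and contract at night, and score them blind alongside day 10 brains. Less staining could just mean less peptide, so a structural claim will need a membrane marker later. Any spare males can go into monitors at day 45 to test for late worsening, and I'll freeze some heads for tau blots.

If the shift is specific, adult-only expression with tub-Gal80ts comes next. I'll raise flies at 18°C, shift half to 29°C for ten days, and record 32 males per group, with the lacZ and parental controls treated identically because heat itself increases night activity. If the phenotype appears only with tau, I have an adult effect worth mapping with the other drivers. If it doesn't appear, despite good tau induction, I'll try the reverse shift to test for a developmental origin.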